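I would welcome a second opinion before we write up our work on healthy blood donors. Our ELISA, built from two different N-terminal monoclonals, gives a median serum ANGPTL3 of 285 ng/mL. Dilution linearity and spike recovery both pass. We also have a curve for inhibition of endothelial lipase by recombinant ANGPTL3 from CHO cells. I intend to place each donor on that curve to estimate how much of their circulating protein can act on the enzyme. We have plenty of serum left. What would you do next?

Please keep those values off the curve. Your CHO protein is mostly trimer, the form needed for inhibition, whereas the commonest form in serum appears to be full-length monomer. Your pair detects both, even though it targets the inhibitory domain. Expect the trimer concentration to be less than half your reading, possibly far less. Linearity and recovery can pass regardless.

1. Choose one of your clones for both roles. Biotinylate a portion for capture and label another for detection. A monomer's single epitope is taken up by capture, leaving only oligomers detectable.

2. Establish the trimer content of your wild-type calibrator by blue native PAGE or mass photometry. For intact trimers, nM equals ng/mL divided by 190.

3. Separate a serum pool on Superdex 200, measuring trimeric ANGPTL3, total ANGPTL3 and ANGPTL3/8 across the fractions. Look for a single early trimer peak, closely followed by ANGPTL3/8. Your existing ELISA should reveal an additional, larger peak overlapping the first.

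4. Fractionate two more aliquots, one spiked with wild type and one with a mutant that cannot trimerise, such as L124A. The first should boost the trimer peak. The second should boost the later total peak with almost no extra trimer signal.

5. Identify that later peak by immunoprecipitation and blue native PAGE. Column markers mislead here, because serum monomer runs early, probably attached to another protein.

6. Challenge the assay with purified ANGPTL3/8, which contains two ANGPTL3 chains. If it responds, apply a correction or try your other clone.

7. Measure consistently fasted samples, and present trimer, total, their ratio in matching units, and ANGPTL3/8.

The evidence for monomer predominance is still slim, so your fractions are a worthwhile check, and monomer inactivity is inferred from mutants in vitro. Describe your result as the pool capable of inhibition, including any larger oligomers. It is not a validated predictor of percentage inhibition in a donor.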